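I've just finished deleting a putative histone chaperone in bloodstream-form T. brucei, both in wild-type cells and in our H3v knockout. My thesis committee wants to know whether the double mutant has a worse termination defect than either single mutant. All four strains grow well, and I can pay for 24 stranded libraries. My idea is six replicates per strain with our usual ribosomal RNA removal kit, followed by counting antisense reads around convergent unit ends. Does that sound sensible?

Spend those 24 libraries on three replicates per strain, each prepared in two ways. Your kit should reveal a broad defect like that of H4v loss, but could miss local peaks like those of base J loss, which emerge with poly(A) selection. Wild-type antisense is some 10 to 100 times higher after depletion, probably drowning them out. This matters especially for combined mutants: cells lacking H3v, H4v and J look like H4v single mutants after depletion, although their polyadenylated antisense rises throughout the units.

First, split each of the twelve RNA extracts between oligo(dT) selection and random-primed rRNA depletion, keeping both stranded. If extra funds appear, add J-null RNA as a poly(A) control and H4v knockout RNA as a depletion control.

Second, count along whole chromosomes, because looking only at convergent ends would conceal the extent of a broad change. Use 5 kb windows every 1 kb on each strand, going wider where coverage is thin. Call antisense relative to each unit's direction. Head-to-tail readthrough will land on the sense strand.

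Third, convert to reads per million mapped and divide each mutant by the wild type prepared the same way. Using unit interiors or summed antisense as the denominator would cancel an even increase.

Fourth, overlay the ratios on unit boundaries and give each strain separate scores for end peaks and whole-unit elevation. Compare the double mutant with both singles on each score.

Fifth, make sure sense coverage is steady, and measure the wild-type antisense gap between preparations yourself. The range I quoted has thin support and may depend on the kit and sequencer.

Finally, give your committee an answer for each RNA fraction. A flat result in one cannot establish normal termination or redundancy. A change seen only with poly(A) selection could also reflect processing or stability, which you would need nascent RNA to separate from readthrough.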